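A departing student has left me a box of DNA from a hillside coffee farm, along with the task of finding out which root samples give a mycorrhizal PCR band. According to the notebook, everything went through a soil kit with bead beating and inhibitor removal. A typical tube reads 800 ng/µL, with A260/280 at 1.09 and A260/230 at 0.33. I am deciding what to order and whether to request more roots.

Normally I would re-extract on seeing these ratios, but that confuses ultraviolet absorbance with polymerase inhibition. Filtered coffee-root extracts this impure can still amplify, because a short, multicopy target needs little DNA and the contaminants get diluted.

I will dilute by the reading divided by 20, typically 40-fold, even though the reading is probably inflated. Then I will test 2 µL per 25 µL reaction with AMV4.5NF and AMDGR. A distinct band near 300 bp beside a blank no-template control means I keep the tube. The evidence is thin, so I will try a few before ordering anything.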